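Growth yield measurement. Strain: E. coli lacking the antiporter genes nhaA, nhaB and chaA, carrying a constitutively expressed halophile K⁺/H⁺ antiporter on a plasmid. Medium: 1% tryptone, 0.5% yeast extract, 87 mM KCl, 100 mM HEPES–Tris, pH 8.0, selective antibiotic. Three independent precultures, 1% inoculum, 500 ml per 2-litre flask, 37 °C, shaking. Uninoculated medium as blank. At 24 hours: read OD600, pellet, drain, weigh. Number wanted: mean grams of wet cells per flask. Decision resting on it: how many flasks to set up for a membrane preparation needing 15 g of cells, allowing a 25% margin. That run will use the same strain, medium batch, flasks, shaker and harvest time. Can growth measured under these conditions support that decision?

The quantity required is wet cell mass per flask under the production conditions, so the test is whether anything would make the trial misrepresent the later run.

The host lacks its main sodium antiporters and is sensitive to sodium, particularly at alkaline pH. The medium has no added NaCl, although tryptone and yeast extract contribute some. That sodium, the potassium load or the burden of constitutive expression could limit growth. However, the same strain and medium batch will be used for production, so any such penalty is included in the measured yield. Growth here would not prove that the plasmid antiporter is active, but the flask count does not rest on that claim, and an empty-vector control would not alter it.

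Oxygen may become limiting with 500 ml in a 2-litre flask, and the pH may drift over 24 hours despite the buffer. These would matter if the vessel or timing changed. Here, scaling up means adding identical flasks on the same shaker and harvesting at the same time. Plasmid loss or suppressor mutations could make cultures differ, but three independent precultures sample that variation adequately for a planning estimate.

The remaining issue is measurement. Optical density depends on cell size and shape, but the pellets are weighed directly, so no conversion is needed. Even a poor yield of 1 g per flask is easily weighed, and a drainage error of 0.1 g would be well within the 25% margin. The requirement is also for cell mass, so no assumption about membrane content enters the calculation.

With the margin, the target is 15 g × 1.25 = 18.75 g. If the mean yield is m grams per flask, the number of flasks is 18.75/m, rounded up. For illustration, a yield of 2 g would call for ten flasks.

Growth measured under these conditions supports the decision, and the measurement should go ahead as planned.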